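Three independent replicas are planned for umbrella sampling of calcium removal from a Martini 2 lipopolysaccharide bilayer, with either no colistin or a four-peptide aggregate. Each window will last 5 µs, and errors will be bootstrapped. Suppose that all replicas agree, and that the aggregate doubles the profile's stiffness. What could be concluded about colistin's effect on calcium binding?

Model answer: The comparison treats equal positions along a driven coordinate as equivalent situations. That fails whenever the driving can arrest the surroundings, and does so more readily under one treatment. Replication offers no protection, since every replica can become stuck in the same way.

Calcium depletion can freeze the headgroup region in Martini 2, water included, and colistin shifts the onset towards milder depletion. The doubled stiffness may therefore contrast a frozen patch with a mobile one. Reading it as tighter binding could get the sign wrong, and sparse atomistic evidence points to slight softening with a single peptide. The freezing is only a suspected artifact, since polymyxins do order real lipopolysaccharide.

No binding conclusion follows until each window has been examined for freezing. Make equal-duration, time-averaged density maps of calcium, core sugars and headgroup water, and measure lipid A phosphate fluctuations against an unbiased, peptide-free control. Crisp spots with reduced fluctuations identify frozen windows. A difference surviving where both systems are mobile may cautiously be attributed to displacement, pending an atomistic check. If the extra stiffness coincides with freezing, state that the two effects cannot be told apart.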